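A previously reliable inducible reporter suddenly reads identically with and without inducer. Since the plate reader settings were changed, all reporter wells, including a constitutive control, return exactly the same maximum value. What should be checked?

The detector is almost certainly saturated, so check the gain first. Different cultures never give exactly the same number for biological reasons, and the constitutive control hitting that value too means you are reading the instrument's ceiling. Your reporter is probably fine.

Reload the old protocol, or recover its settings from an earlier export, and reread the plate. If neither survives, run automatic gain on the brightest well and set it to about 70 to 80% of full scale, then fix that gain for the experiment. For a time course, set it on a dense, fully induced culture so that later readings stay in range. Make sure automatic gain is not being set on a blank or uninduced well, which would push everything brighter off scale.

If lowering the gain doesn't help, look at a well containing only medium. If that also reads maximum at modest gain, excitation light is probably reaching the detector, so check the filters, wavelengths and bandwidths. For GFP, excitation near 485 nm and emission near 525 nm, with bandwidths of 20 nm or less, is a sensible start. Also confirm the read mode and top or bottom optics. For a luminescent reporter, shorten the integration time or turn on attenuation.

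To confirm the fix, read a twofold dilution series of the brightest culture alongside medium and cells without the reporter. The signal should halve at each step after blank subtraction. If the old settings are back and samples still overflow, dilute them tenfold in PBS. Only if induced and uninduced wells still match within the linear range should you try fresh inducer, fresh medium and a new streak.

The saturated values cannot be rescued by normalising to OD, so repeat any runs since the change, and save the working settings under your own protocol name.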